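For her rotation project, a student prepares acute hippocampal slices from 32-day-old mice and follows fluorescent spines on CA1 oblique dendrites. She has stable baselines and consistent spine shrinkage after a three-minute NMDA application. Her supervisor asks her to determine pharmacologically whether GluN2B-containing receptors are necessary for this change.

**Most people would try Ro 25-6981 first. Why would it mislead her?**

It reduces current allosterically, but shrinkage depends on agonist binding to GluN2B and needs no ion flow. Spines still shrink with the current halved.

**What should she do instead?**

She should block the glutamate site competitively with 2 µM conantokin-G, starting 40 minutes before recording and continuing throughout.

**Which result would implicate GluN2B?**

Treated slices would show much less shrinkage than vehicle controls at 50–60 minutes, compared across animals. Uncertainty about the peptide's selectivity makes genetic confirmation worthwhile.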